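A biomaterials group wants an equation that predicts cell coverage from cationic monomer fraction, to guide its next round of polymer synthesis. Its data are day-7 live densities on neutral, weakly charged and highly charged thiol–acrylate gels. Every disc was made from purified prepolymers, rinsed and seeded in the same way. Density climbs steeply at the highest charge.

Start with what produces a count. Let N(q) be the density that a clean network of charge q supports. Let s(q) be the fraction of that density achieved on a rinsed disc, which probably still holds unbound polymer or solvent. The observed density is D(q) = N(q) × s(q), so:

D(q)/D(0) = [N(q)/N(0)] × [s(q)/s(0)].

Identical handling cancels the last factor only if suppression is independent of charge. However, strong charge can mask suppression, leaving s(q) near one while s(0) is around a tenth. An equation fitted to D would then credit charge with a tenfold benefit even if N were flat.

Estimating N requires bringing s toward one. Dialyze cured discs of every formulation against water for several days, changing it daily and extending the time until neutral counts plateau. Seed them together with rinsed discs, matching disinfection and checking that stiffness has held. Compare the two charge ratios, and test the charge-by-purification interaction by two-way ANOVA on biological replicates.

If neutral gels recover, fit the equation to the dialyzed data. The mechanism is unconfirmed and its generality is unknown, so each new system needs this comparison.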